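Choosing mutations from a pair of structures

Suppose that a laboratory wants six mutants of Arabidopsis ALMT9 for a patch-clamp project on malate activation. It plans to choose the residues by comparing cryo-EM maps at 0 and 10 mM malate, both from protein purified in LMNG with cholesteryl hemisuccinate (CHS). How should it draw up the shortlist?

Most people would pick residues that move or touch visible malate. Here that misses sites, because CHS succinate occupies malate positions and both conditions yield the same lipid-plugged classes.

First repurify entirely without CHS, using 2% dodecyl maltoside followed by 0.005% LMNG. Image both conditions and process them equally, with symmetry expansion and repeated alignment-free classification, sorting on pore and fenestration density. Unplugged classes emerge in malate, although most particles remain plugged. Draw the shortlist from malate contacts in the wide unplugged class, and test their role in activation by patch clamp.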